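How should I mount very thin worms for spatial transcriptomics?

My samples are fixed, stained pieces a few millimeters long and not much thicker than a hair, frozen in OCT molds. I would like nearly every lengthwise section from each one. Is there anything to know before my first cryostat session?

Best answer: Your worm may have frozen tilted, and a single degree can cost about half the full-length sections, however well you align the block face. Cut plain OCT flat on the chuck first, lock the head, and mark the chuck's position. Dig out the piece cold, remove its old OCT, and lay it fully against that surface. Freeze it under chilled OCT without melting the base, back the head off, and cut in the same orientation. RNA data are sparse, so check integrity on spares with and without the move.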